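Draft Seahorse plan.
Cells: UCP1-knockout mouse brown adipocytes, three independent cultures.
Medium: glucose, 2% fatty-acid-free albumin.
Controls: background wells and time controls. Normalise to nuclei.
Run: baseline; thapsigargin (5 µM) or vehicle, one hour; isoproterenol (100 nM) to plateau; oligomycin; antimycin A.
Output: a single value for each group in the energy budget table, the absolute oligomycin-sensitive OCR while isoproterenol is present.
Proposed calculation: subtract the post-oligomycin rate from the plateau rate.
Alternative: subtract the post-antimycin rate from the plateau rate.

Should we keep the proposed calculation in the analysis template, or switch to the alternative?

Oligomycin blocks ATP synthase, leaving proton leak and non-mitochondrial oxygen consumption. Antimycin A stops respiration supporting the leak as well. The alternative therefore gives total mitochondrial respiration, and the issue is whether anything in these wells undermines the narrower subtraction.

What does isoproterenol do besides raise ATP demand? It releases fatty acids, which can uncouple mitochondria even without UCP1. If that leak kept growing after oligomycin, the measured drop would shrink. However, 2% fatty-acid-free albumin provides a substantial sink for them, the injection follows a plateau, and the time controls would expose drift. Albumin may also bind some oligomycin and thapsigargin, but that is a matter of effective dose, which subtracting the antimycin rate could not correct.

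Thapsigargin inhibits SERCA, but also raises cytosolic calcium and, at micromolar concentrations, can disturb mitochondria. Any resulting steady leak would be present on both sides of the oligomycin injection and largely cancel. The alternative would include it in full, potentially concealing a fall in ATP-linked respiration. Nor does deleting UCP1 make leak negligible, since other routes across the inner membrane remain.

Does oligomycin itself alter the remainder? It raises membrane potential, increasing leak somewhat, and could restrict the ATP needed for fatty acid activation. Glucose supports glycolytic ATP production, which limits the latter risk. These effects make the drop an imperfect estimate of ATP synthesis, but the table asks for oligomycin-sensitive OCR, which is defined by that very drop.

As for the plate and handling, background wells account for signal unrelated to cells, the vehicle group covers the solvent, and nuclear counts adjust for cell number. Non-mitochondrial consumption appears in both rates and cancels without a separate subtraction. The word absolute simply calls for a rate rather than a percentage, so it gives no reason to use the antimycin floor.

Keep the proposed calculation in the template: the isoproterenol plateau rate minus the post-oligomycin rate, normalised to nuclei.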